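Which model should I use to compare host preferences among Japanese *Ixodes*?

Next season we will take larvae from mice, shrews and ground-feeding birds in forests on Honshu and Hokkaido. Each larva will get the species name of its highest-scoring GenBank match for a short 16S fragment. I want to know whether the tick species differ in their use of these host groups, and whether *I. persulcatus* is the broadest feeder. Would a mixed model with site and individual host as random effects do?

Best answer: Validate the names on a 16S tree before fitting anything. If one tick is counted as another, its hosts are credited to the wrong species, and two specialists can merge into one apparent generalist. Random effects will not undo that.

Nor will demanding identical matches. In Europe, the *I. acuminatus* barcode scores 100% against JN248424.2, a presumably flawed mitogenome filed under *I. ricinus*. Your Japanese references may well be sound, but checking them costs little compared with a field season.

1. Write down all the candidates for your sites, such as *I. persulcatus*, *I. pavlovskyi*, *I. ovatus*, *I. nipponensis*, *I. monospinosus* and *I. turdus*. Confirm that GenBank covers your fragment for each, trying synonyms too. Larvae of an absent species will simply be offered another name.
2. Download several independently identified sequences for each. Two to five adults keyed out and sequenced in your lab can supply a missing species.
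3. Extract the larvae in a way that preserves their cuticles. Align each distinct larval haplotype and its top hit with the references, keeping just the amplicon.
4. Estimate a maximum-likelihood tree with bootstraps. A name passes when haplotype and hit both lie with the other members of that species and the competing species are all included.
5. Should a reference land outside its own species, a sensible opening move is to shelve it for verification. Then challenge the edited database with known ticks that you kept out of it.
6. Give the remaining larvae provisional names, and follow up with morphology and a second marker such as COI. Keep track of their hosts, since losing mostly bird-derived larvae would also distort your comparison.

Then fit your mixed model to the accepted names, and postpone ranking *I. persulcatus* for host breadth until any common unresolved haplotype has been identified.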